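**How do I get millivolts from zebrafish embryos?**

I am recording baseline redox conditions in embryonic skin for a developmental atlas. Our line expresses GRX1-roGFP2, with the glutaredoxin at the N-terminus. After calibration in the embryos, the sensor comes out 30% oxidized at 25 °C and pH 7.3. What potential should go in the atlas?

**Best answer:** That percentage comes from glutathione equilibrating with your particular sensor protein, so converting it requires that protein's midpoint. Take about −290 mV, which gives E = −290 + 12.85 ln(0.30/0.70) − 59.16 × (7.3 − 7), or about −319 mV. The commonly quoted −280 mV comes from unfused roGFP2 and would give −309 mV. Being a catalyst does not stop GRX1 from altering the protein it is joined to. Data on this shift are sparse, but you can test it with parallel DTT titrations of the purified free and fused sensors. Record your midpoint and pH in the atlas.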